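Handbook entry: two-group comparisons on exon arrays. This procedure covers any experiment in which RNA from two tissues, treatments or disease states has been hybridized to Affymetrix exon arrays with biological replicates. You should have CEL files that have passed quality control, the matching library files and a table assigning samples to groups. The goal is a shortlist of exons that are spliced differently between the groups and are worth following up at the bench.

1. Use RMA throughout, because expression must cancel when gene signal is subtracted from exon signal. IterPLIER genes exaggerate changes relative to PLIER exons, creating apparent skipping wherever expression rises and apparent inclusion wherever it falls. Tightening significance thresholds will not help.
2. Execute `apt-probeset-summarize -a rma` once with `-s` and core probesets, and once with `-m` and core meta-probesets. Apply no offset or logarithm, as both outputs are log2.
3. Request `-a dabg` with antigenomic background probes for the exons. Presence in a group means p < 0.05 in at least half its samples.
4. Require exons to hybridize uniquely and be present in either group, and genes to have at least half their exons present in both. This limits misleading signals.
5. Compare per-sample exon-minus-gene values between groups to obtain the splicing index and its p-value.
6. Correlate that index with gene fold change, and tally skipping and inclusion by gene direction. A clearly negative correlation or mirrored 90:10 splits warn of bias.
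7. Validate by RT-PCR, since RMA is not proven more accurate for single events.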